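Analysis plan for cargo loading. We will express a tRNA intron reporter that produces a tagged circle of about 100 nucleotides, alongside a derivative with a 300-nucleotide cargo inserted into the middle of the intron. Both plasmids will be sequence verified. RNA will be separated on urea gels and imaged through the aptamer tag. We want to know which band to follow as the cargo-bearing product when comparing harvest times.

A hasty report could mistake a slow circle for evidence of a relocated splice site. That mistake matters when a small helix change is judged by mobility: one such mutant of a tagged fly leucine reporter runs slowly despite an unchanged junction. Claims about cut positions therefore need junction sequences.

Here, the design itself adds 300 nucleotides within the intron. With the cuts unchanged, the predicted circle is about 400 nucleotides, four times the parent's length. Much slower migration is expected whatever else influences mobility, and this study makes no claim about exact boundaries.

We will run parent, cargo construct and untransfected control together. We will identify the product as the tagged species that replaces the parent circle at a much higher position and is absent from the control. Linear markers will serve only as landmarks, because they don't size circles accurately. Equal amounts of total RNA will be loaded for each harvest.

We will read the slower product as the longer, cargo-bearing circle and quantify it across the time course.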